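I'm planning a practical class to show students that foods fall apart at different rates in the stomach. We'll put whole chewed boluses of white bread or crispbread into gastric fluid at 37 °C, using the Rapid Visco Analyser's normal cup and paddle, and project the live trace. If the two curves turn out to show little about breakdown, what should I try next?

First ask what, in that cup, would make a sticky ball fall apart. An object that can circulate unhindered tends to keep its shape, probably because it never gets pinched against anything. Your paddle can sweep either bolus round in one piece, and students could leave believing that the foods behave alike.

Keep that paddle and give the wall three upright plastic baffles, 1 × 1 × 50 mm each, a third of a turn apart. The gap will shrink to about 1 mm. Rehearse to make sure that they hold in warm acid, nothing jams and no lump circles. Then project the raw trace, logged every second, and have students watch for spikes, which are probably fragments snagging. These should stop sooner for whichever food falls apart more readily, and may last about 90 minutes for a very cohesive bolus. Present that as relative breakdown speed, since spikes neither count nor size the fragments.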